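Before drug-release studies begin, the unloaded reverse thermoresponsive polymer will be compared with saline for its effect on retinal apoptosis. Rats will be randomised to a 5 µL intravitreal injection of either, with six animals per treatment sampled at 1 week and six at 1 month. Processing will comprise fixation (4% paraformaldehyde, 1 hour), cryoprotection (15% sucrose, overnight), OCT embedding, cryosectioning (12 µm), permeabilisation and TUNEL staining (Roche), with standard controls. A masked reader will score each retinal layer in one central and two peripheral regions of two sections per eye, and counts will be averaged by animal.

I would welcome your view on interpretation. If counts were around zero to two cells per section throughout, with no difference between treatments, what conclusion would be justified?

You could conclude that the unloaded polymer caused no detectable increase in retinal apoptosis over saline at 1 week or 1 month, which supports proceeding to the release studies.

Zero to two cells per section is ordinary background, and a working positive control would exclude failed staining. Saline accounts for the injection itself, while randomisation, masking and averaging by animal make the comparison fair. Six animals per group could miss a subtle increase, but substantial ongoing death would stand out against so low a baseline. Keep the two time points in your wording, since TUNEL labels cells dying around the time of sampling and does not count those already cleared.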